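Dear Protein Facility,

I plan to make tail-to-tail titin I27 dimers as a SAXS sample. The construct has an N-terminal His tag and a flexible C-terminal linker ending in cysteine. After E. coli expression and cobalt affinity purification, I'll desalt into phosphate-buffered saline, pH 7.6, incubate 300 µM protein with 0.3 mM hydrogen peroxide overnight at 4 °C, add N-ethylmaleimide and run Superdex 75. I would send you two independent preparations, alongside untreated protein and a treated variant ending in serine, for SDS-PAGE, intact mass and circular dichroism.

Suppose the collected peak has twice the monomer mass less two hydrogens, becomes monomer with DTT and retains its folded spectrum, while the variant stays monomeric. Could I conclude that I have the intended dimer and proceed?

The terminal cysteine leaves the desalting column exposed on a flexible linker, with a small fraction present as thiolate at pH 7.6. Peroxide converts it to a sulfenic acid, which can either meet another tail and form a disulfide or oxidize further. The peroxide is at twice the amount needed for complete pairing, a modest excess, and 300 µM protein provides plenty of partners. Overoxidized tails would mainly cost yield, since they remain monomeric and should separate on Superdex 75.

My more serious question is whether the right cysteines join, because wild-type I27 has two of its own. These are largely buried in a very stable fold, and a night at 4 °C gives them little opportunity to become exposed. The serine variant staying monomeric argues against links between internal cysteines. On its own, it cannot exclude one molecule's tail attacking another's core. However, that dimer would retain a spare exposed tail, which should acquire about 125 daltons from N-ethylmaleimide, oxidize or recruit another subunit. None of those outcomes matches twice the monomer mass less two hydrogens, and the folded spectrum adds evidence against a disrupted core.

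During the long incubation, the protein could also suffer methionine oxidation or damage promoted by traces of cobalt on the His tag. Added oxygen would show as steps of 16 daltons, so the stated mass argues against substantial damage. A dityrosine link would also remove two hydrogens, but it would survive DTT, whereas this dimer does not.

Finally, I consider the wait before SAXS. Accessible thiols have been capped and the column has removed the remaining peroxide, leaving little to drive disulfide exchange or further oxidation. The linker will let the domains move, but that is a property of the intended molecule.

Given those results, I would be confident that you have the tail-to-tail dimer. The risk of a wrongly linked product looks small, and I would proceed as planned.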